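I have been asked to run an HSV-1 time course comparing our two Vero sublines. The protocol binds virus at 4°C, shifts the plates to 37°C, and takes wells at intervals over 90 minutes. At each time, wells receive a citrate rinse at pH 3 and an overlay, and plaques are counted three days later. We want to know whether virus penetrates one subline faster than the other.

Cold binding followed by 37°C would concern me if each sample had to represent one stage of gene expression. Cells begin expressing at different times, apparently largely because of variation after nuclear entry. For that kind of experiment, I would consider 39°C and an MOI near 20.

Here the citrate rinse fixes what is measured. It inactivates virus still outside the cell, so each plaque records a particle that was already protected at that moment. Whether its genes switched on an hour earlier or later will not matter to a count three days afterward. The usual protocol answers the question, and I will follow it.

1. I will grow both sublines to matching confluence, with replicate wells and a separate plate for each time, so that sampling does not cool the others.
2. I will add roughly 100 to 200 plaque-forming units per well of a six-well plate, keeping the plaques countable.
3. I will bind for an hour at 4°C, rocking periodically, and wash away unbound virus with cold PBS.
4. I will treat the zero-time wells while they are still cold, then start the others with medium at 37°C and maintain that temperature.
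5. At each time, I will apply citrate for about one minute, wash with neutral medium, and add the overlay. Parallel wells will receive PBS in place of acid to give the total count.
6. After three days, I will fix, stain and count. The penetrated fraction is the acid-treated count divided by the matching PBS count for that subline.
7. I will plot that fraction against time and compare the times to half-maximal penetration across independent runs.

The zero-time acid wells should have almost no plaques, which will confirm that the rinse worked. I can book the ordinary 37°C incubator and go ahead.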